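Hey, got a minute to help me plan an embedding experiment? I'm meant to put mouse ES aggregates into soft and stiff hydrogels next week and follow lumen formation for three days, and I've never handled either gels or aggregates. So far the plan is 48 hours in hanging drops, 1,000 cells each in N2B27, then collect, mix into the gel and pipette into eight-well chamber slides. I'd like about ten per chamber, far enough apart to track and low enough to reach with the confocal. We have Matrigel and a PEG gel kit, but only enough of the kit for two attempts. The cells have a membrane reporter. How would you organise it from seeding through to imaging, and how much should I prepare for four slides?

I'd start much smaller, since 1,000-cell aggregates tend to form multiple irregular cavities. Single cells or tiny clusters in Matrigel, in N2B27 without 2i/LIF, usually open one lumen within two to three days. Rehearse in Matrigel this week, comparing sizes, before spending any PEG.

Four slides need 320 aggregates, so prepare about 650. Overnight microwells at 10 to 20 cells each are easiest. If you need large aggregates, use low-attachment U-bottom wells and check that each contains just one. N2B27 drops of 1,000 cells tend to form several unequal aggregates, so assuming one per drop would crowd your chambers with mixed sizes. If you keep the drops, count and measure the aggregates in ten during your rehearsal, scale accordingly and recount before embedding.

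Collect with BSA-rinsed tips. Precoat each chamber with about 15 µl of matching gel, then add 80 µl containing roughly 15 aggregates. Allow 4 ml of gel in total. Keep Matrigel on ice, let aggregates sink for five minutes while cold, set at 37°C for 20 minutes and add 250 µl of medium. PEG can set quickly, so mix one chamber at a time.

Compare soft and stiff within PEG, keeping adhesion ligands constant, with Matrigel as your positive control. PEG may need laminin to support lumens. Use the first attempt as a small pilot.

Choose coverslip-bottomed slides and check your objective reaches the aggregates on day zero. Save positions, take low-power stacks at 2 µm steps every 6 to 12 hours, and feed daily. Finish with podocalyxin staining to confirm lumens.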